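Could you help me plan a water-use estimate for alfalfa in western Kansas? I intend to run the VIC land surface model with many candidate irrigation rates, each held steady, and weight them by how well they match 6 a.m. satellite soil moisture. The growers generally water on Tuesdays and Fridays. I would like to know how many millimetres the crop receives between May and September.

Start with those two watering days. In VIC simulations of Nebraska cropland, twice-weekly watering leaves the soil wetter at 6 a.m., on average, than equal water supplied steadily. A steady-rate fit makes up the difference by adding about a third to the season, while still tracking weekly changes very well. Labs disagree about this effect, so measure its size and direction for your alfalfa.

Run your model three times with identical weather: once with a realistic total applied steadily, once with that total applied during the Tuesday and Friday watering hours, and once with a larger steady total. Average surface moisture at your overpass times in each run.

Divide the moisture difference between the steady runs by their irrigation difference to get the sensitivity, S. If the response is roughly linear, your expected error in millimetres is (second run's moisture − first run's moisture)/S.

If you can tolerate that error, keep your steady rates. If it is too large in either direction, confirm the growers' hours and make every candidate run water only at those times.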